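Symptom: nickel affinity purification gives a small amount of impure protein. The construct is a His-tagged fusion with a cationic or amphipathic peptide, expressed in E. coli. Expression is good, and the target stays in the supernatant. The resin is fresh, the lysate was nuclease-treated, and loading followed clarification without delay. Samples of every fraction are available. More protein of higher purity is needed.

**Likely cause:** The fusion is escaping capture, which nuclease and rapid handling may not correct. Masked tags, soluble aggregates or association with host proteins could be responsible. Confirm the loss by Western blot of the flow-through and wash.

**Remedy:** Pretreating the lysate with sarkosyl (N-lauroylsarcosine) can substantially raise yield and purity while preserving folding.

1. Add sarkosyl to 0.2% before any clarification.
2. Mix gently for 15–18 hours at room temperature, with EDTA-free protease inhibitors present.
3. Spin for 45 minutes at 15,000 × g and 4°C, and filter at 0.45 µm followed by 0.22 µm.
4. Load, then wash with 40 mM Tris pH 8.0, 500 mM NaCl.
5. Run a linear gradient into wash buffer supplemented with 500 mM imidazole and 0.2% sarkosyl.
6. Remove the detergent by dialysis, then test activity and aggregation.

**Cautions:** Support comes from only a few scaffolds, without direct comparison against nuclease, higher salt or imidazole during loading. Test on a split lysate first. Proteins sensitive to detergent or proteolysis may be unsuitable. If clipping appears, try a shorter or colder incubation, although neither is validated.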